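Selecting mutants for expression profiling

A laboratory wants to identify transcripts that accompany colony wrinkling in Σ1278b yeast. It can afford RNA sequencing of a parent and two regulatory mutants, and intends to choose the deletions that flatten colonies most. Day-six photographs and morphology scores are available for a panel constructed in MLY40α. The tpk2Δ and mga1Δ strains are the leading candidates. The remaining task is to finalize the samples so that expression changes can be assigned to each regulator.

Rebuild the candidates in a verified RIM15⁺ parent and rank them again before extracting RNA. MLY40α carries the nonsense allele 1216G>T, which truncates Rim15 before its kinase domain. The parent looks nearly normal, but the otherwise weak effects of tpk2Δ and mga1Δ become strong. Even with a parental control, the proposed experiment would select and profile double mutants.

1. Sequence RIM15 in the laboratory's stocks, and search any genome data for other premature stops or frameshifts.
2. Make the deletions in MLY41a, the supposedly congenic partner, whose copy is intact. If it is unavailable, repair the MLY40α allele or cross it out, then confirm by sequencing.
3. Match each mutant to a control of the same lineage, ploidy and mating type. Here, MATα colonies are somewhat less complex independently of RIM15, and diploids are largely smooth.
4. Where old and new knockouts disagree, cross the RIM15⁺ knockout to a differently marked rim15Δ strain. Dissect tetrads to obtain wild type, both single mutants and the double mutant in each mating type.
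5. Grow several segregants per genotype together on yeast extract and peptone agar with 0.5% glucose, and score them blind on day six.
6. Within each mating type, subtract each mutant's score from the wild-type score. A double-mutant loss exceeding the two single losses combined indicates synergy, although ordinal scores make this approximate.
7. Restore RIM15 in the double mutant and check that the milder phenotype returns.

The evidence for synergy is qualitative and concerns these two genes, so other panel members need their own tests. Expect double mutants to retain some structure, and a full RIM15 deletion to be typically more severe than the stop allele.

Choose the sequencing samples from the corrected ranking. If the interaction itself is of interest, profile all four genotypes for one regulator, because morphology cannot establish how transcripts respond.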